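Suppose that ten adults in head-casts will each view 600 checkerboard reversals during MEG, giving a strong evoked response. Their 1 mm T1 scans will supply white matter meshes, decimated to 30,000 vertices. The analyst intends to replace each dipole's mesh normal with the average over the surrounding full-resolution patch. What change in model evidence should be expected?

Begin with how far the correction moves the model. A more careful estimate of the same quantity often lands close to the rough one, and data can't reward a change too small for them to register. Any error in the choice of quantity also survives.

Here, averaging turns the normals by about 10°, whereas simulated MEG begins to register orientation errors at about 15°. Both estimates also describe one boundary, which cortical columns needn't cross squarely. Probably for these reasons, no improvement should be expected, even with unaveraged full-resolution normals. The analyst might then wrongly dismiss orientation as unimportant.

On limited evidence, the change that pays is to link vectors, about 25° from the normals. Retain the same vertices in the white and pial meshes, and orient each source along (p − w)/‖p − w‖, where p and w are its paired pial and white positions. After recomputing the lead fields, expect free energy to rise by more than 3 in most participants.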